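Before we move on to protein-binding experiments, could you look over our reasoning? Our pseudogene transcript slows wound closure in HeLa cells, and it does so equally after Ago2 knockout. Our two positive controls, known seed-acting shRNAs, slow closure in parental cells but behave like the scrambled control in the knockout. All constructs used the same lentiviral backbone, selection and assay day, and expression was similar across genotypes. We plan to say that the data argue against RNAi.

Keep that conclusion and start the binding experiments. The reading would be doubtful if your only control were a transfected siRNA, which can lose activity without Ago2 even while expressed shRNAs retain it. Your controls were expressed just like the pseudogene, and both were rescued, so the knockout is informative.

Plot closure against the negative control within each genotype, include the expression data, and limit the claim to these cells. Experience elsewhere is mixed, so check those controls again if you change lines.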